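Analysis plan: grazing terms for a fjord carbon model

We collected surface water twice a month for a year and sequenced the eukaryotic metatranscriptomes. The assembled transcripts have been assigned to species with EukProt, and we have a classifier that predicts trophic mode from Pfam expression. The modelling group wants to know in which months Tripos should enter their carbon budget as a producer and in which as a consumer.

A species bin holds only transcripts that resemble its reference, so a gap in the reference looks like a silent gene. The same reads and classifier can therefore give a seasonal switch with one database and none with another. Resampling reads keeps the gap, so we will repeat the binning before assigning any carbon flux.

1. We will check Tripos coverage in EukProt and PhyloDB, add missing local transcriptomes, and note shared sources, which make agreement less informative.
2. We will search each database separately with identical settings, keeping best hits above 90% protein identity as an unvalidated starting cutoff.
3. Each Pfam profile will be reduced to the model's features, filled with zeros where needed, and transformed with the training scaler. Only bins passing the completeness rule will be classified.
4. We will compare monthly majority calls between databases and against each bin's summed expression of photosynthesis, carbon fixation and digestive pathways.

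The modellers will receive a predicted switch only if both databases and the pathways support it. Disputed months will be run under both trophic assumptions. Actual grazing rates will require feeding measurements.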